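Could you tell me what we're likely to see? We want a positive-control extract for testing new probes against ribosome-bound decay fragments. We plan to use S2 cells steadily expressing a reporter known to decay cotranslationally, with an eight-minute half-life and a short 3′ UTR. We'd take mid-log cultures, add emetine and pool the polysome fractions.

Your standard would come from cells that replace the parent molecule as quickly as they consume it. Wherever that happens, short-lived products tend to remain a small minority, however active the pathway. Expect plenty of newly made, full-length reporter and very little visible beneath it. You might then reject a perfectly good probe for failing to show fragments.

For a better control, cut off new transcripts for around one half-life before you freeze the ribosomes, so that more of the remaining RNA is caught partway through decay. Put in actinomycin D at 5 µg/mL, wait ten minutes, add emetine at 100 µg/mL on top, and collect after another ten. The total signal will drop, but fragments should make up more of it. Before preparing a large batch, use an established 3′ probe to compare this with a briefer wait and with emetine only, and scale up the clearest.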